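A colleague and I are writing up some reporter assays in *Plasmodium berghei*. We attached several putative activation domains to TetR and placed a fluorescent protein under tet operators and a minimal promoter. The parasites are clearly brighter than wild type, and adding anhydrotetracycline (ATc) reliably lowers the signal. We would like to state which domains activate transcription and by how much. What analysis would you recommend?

TetR can produce reporter expression in *P. berghei* even when it carries no activation domain. Since ATc dislodges the whole protein, the drop you see includes both TetR's own effect and anything the domain adds. The domain's share could be essentially nil, however reproducible the drop is.

The essential job is therefore to build a TetR-only line. Give it the same genomic site, promoters and reporter as the fusions. All lines should be single-copy integrants, as episome load differs from parasite to parasite. Neither a scrambled domain, which may itself activate, nor a positive result in a related species can stand in for this line.

Complete the panel with wild type to define autofluorescence, a fusion whose reporter has no operators to show that they are required, and a constitutive reporter to indicate scale. Check that TetR and the fusions are present in similar amounts, or a difference in abundance could pass for a difference in activity.

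Measure the whole panel at a single stage, both on and off ATc. Schizonts gated on DNA content are suitable. Take the drug-free means and calculate:

Fold activation = (fusion − wild type) / (TetR-only − wild type).

Should TetR-only barely differ from wild type, quote fusion minus TetR-only. That is possible, because the evidence for the baseline comes from one reporter design and its mechanism is unknown.

Test each fusion against TetR-only, using independent experiments as your replicates. Where it is significantly higher, state that the domain activates and give the value. Where the two are alike, state that no contribution from the domain was detected. Present ATc repression separately, as evidence of how well the switch closes.

If you must submit without the control, describe the expression as ATc-repressible and say that you have not determined what the domains contribute.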